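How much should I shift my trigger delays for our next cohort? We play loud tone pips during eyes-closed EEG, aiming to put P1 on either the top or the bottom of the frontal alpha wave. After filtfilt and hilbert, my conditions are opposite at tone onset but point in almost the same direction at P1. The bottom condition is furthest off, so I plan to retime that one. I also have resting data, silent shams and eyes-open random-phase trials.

Re-estimate the P1 phases from raw windows that end at P1 before you change any delay. Your triggers may be fine. Because filtfilt runs in both directions, an alpha estimate borrows from roughly the next 200 ms. The later evoked response probably pulls both conditions toward its own phase, and retiming could spoil a contrast that already works.

Your good onset values fit this explanation. When the response opposes alpha, it first reduces the amplitude while leaving the angle alone. The angle flips only when the response becomes the larger part.

Here is the whole procedure.

1. Get each person's alpha frequency f from their eyes-closed spectrum after subtracting the 1/f trend. Get their P1 latency L, in seconds, from the random-phase trials.
2. Calculate the onset target as (wanted P1 phase − 360° × f × L) modulo 360°, where the top of the wave is 0°.
3. Run the endpoint-corrected Hilbert transform on unfiltered segments ending at onset and at L. Take the FFT, zero the negative bins, double the positive bins, and multiply by the complex response of a causal filter passing 0.75f to 1.25f. Take the inverse FFT and read the last angle.
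4. At onset, compute the trial mean of exp(i × (measured − target)), in radians. Its angle is bias and its magnitude is consistency. Around 10° and 0.9 are realistic, but scoring with your trigger's own algorithm is optimistic.
5. Report the causal P1 means, which should sit nearly half a cycle apart. Retime only if the targets were miscalculated or the onset bias is substantial.

To check my diagnosis, plot both estimates through the epoch and look for an amplitude dip with a sudden turn in the bottom condition. Then add your average random-phase response to the shams and analyze them both ways. If filtfilt merges those too, no reset is needed to explain it.

That still wouldn't disprove real resetting, since the causal filter lags and mostly describes the rhythm before the tone.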